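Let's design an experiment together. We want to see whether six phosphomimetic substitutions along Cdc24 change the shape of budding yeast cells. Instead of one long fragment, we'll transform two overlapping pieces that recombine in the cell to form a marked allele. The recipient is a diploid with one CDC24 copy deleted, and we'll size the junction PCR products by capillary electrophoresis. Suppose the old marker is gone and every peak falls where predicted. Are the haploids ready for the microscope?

Think about what those peaks measure. They give you a length, and swapping one codon for another leaves the length unchanged. However precise the instrument, you have learned only where the marker landed.

Now, when a marked linear CDC24 fragment with dispersed substitutions goes into such a diploid, the marker can exchange and the PCR can pass, and yet the haploids can be wild type at one or both sites nearest the 5′ end, with the downstream changes intact. That is known for one fragment design, and it may or may not carry over to our two pieces.

So take genomic DNA from each haploid you intend to image, sequence the whole allele, and compare it with your design. A normally shaped cell tells you nothing about a substitution it lacks.

If you keep losing sites, you can try supplying the full allele on a centromeric plasmid, with the wild-type gene on that vector as your control. Better retention isn't a given, so sequence those haploids as well. Once you see all six changes, go and image the cells.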